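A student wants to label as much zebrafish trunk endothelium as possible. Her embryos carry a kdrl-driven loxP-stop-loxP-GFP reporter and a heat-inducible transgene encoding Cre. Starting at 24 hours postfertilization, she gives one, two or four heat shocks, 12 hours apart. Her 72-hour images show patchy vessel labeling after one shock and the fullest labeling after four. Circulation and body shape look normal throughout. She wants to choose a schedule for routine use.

**Question 1. When can additional heat shocks reduce a vascular reporter's signal, and does that apply here?**

The risk arises when each shock induces a specification factor that normally acts only briefly. With ubiquitous Etv2, one shock turns on kdrl:GFP in fast muscle, while four given 12 hours apart leave essentially no ectopic signal and dim the native vessels. Such a factor needs its schedule tested in each system. Cultured human cells, for example, can convert under days of continuous ETV2, so that schedule is worth trying there with and without withdrawal.

This student's shocks induce Cre. It removes a stop cassette and does not specify cell fate, so the cause of that loss is absent.

**Question 2. How should she interpret the fuller labeling after four shocks?**

She should take it at face value. Excision is permanent and inherited by daughter cells, and every shock gives unrecombined cells another chance. If one shock recombines a fraction p of the remaining cells, the fraction recombined after n shocks is roughly 1 − (1 − p)^n. Efficiency can vary with age, so this is only a guide, but labeling should rise toward a plateau.

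**Question 3. How should she settle on a schedule?**

She can follow the usual optimization:

1. Keep the starting age, imaging age and microscope settings the same in all groups.
2. Count labeled intersomitic vessels over a fixed set of somites, and divide by the total number of vessels there.
3. Check unheated carriers for leaky recombination.
4. Compare embryo health with equally heated siblings lacking Cre.
5. Choose the schedule with the best coverage in healthy embryos, preferring fewer shocks only if coverage is equal.

On her present observations, she should go ahead with four shocks.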